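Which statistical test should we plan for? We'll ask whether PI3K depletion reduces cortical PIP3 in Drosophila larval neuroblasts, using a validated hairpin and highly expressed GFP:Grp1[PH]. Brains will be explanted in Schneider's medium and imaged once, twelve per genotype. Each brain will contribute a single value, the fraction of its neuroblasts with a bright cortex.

Pseudoreplication would normally be my first question, but one value per brain avoids it.

Further upstream, your score equates retained sensor with retained lipid. When sensor is plentiful and its target scarce, incidental binding can sustain the appearance of signal. Early embryos without Torso keep this sensor at their poles, even over an enlarged area, conceivably because it binds other lipids. If neuroblasts do something similar, depleted cells will count as positive, and no test will recover the lost difference.

Collect a graded, timed measurement instead. In embryonic pole buds, membrane-to-cytoplasm ratios reveal the drop at cycle 10 metaphase, though apparently not 150 seconds beforehand. For neuroblasts, add a histone marker, image about every 30 seconds, and align each cell's ratio on metaphase. Their informative moment may differ, so choose it from an independent pilot, with a general membrane marker to check for shape effects. Then average cells within each brain, plot the curves, and apply a Mann–Whitney test at the chosen time.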